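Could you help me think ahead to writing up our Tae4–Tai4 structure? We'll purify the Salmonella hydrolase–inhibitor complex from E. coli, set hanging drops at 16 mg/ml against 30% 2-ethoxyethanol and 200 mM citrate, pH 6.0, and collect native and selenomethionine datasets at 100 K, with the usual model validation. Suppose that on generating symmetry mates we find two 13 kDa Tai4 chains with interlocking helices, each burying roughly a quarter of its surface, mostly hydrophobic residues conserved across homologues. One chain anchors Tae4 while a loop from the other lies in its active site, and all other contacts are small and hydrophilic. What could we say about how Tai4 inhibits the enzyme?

My first question is whether the two Tai4 chains belong together, since a partner generated by symmetry could be just a lattice neighbour. For a 13 kDa chain I'd estimate roughly 6,500 to 7,500 Å² of surface, so a quarter means about 1,600 to 1,900 Å² buried per chain. Ordinary packing contacts bury a few hundred and tend to be polar and poorly conserved, like the small hydrophilic contacts elsewhere in this crystal. This interface is large, hydrophobic, interlocked and conserved, and pulling it apart would expose a sizeable greasy face. Real homodimers often sit on crystallographic twofold axes, so I see no good reason to call it an artefact.

Next I wonder whether 30% ethoxyethanol and concentrated protein could have forced the arrangement. An organic cosolvent can shift flexible loops, but it generally weakens hydrophobic association. It would have to create a conserved interface and also happen to place a loop in the active site of the very enzyme that Tai4 inhibits. I find that very unlikely, provided the loop has clear density, which the usual validation will establish.

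I would therefore write that the structure indicates Tai4 acts as a homodimer whose subunits do different jobs for a given Tae4 molecule. One recognises and anchors the enzyme, positioning a loop from the other in the active site, where it blocks access to the peptidoglycan substrate. Dimerisation thus assembles the complete inhibitory surface. I'd report the symmetry operation, buried areas, conservation and loop contacts with catalytic residues. If a crystallographic twofold relates the Tai4 chains, it also generates a second Tae4, giving a 2:2 complex in which each Tai4 performs both roles. A solution mass from SEC-MALS and a loop mutant that still binds but inhibits poorly would extend the evidence, but the structure already supports proposing this mechanism.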